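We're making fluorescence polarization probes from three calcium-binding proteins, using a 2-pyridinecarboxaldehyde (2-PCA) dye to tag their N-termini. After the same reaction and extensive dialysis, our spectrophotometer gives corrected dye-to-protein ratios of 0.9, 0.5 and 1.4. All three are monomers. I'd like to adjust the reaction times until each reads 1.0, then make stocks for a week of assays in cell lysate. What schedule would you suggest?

The ratio of 1.4 stands out, because a single chain has only one N-terminus. If free dye is gone, some dye is attached elsewhere, and tuning the average to 1.0 would merely conceal it. Even a molecule with exactly one dye may be mislabeled, as 2-PCAs can form long-lived adducts outside both the terminus and lysines. Nobody yet knows how widespread that is.

Your priority is to find a suitable reagent for each protein separately. First check for blocked termini, which cannot react, and for a second-residue proline, which stops 2-PCAs and triazolecarbaldehydes from cyclizing. Then set up small reactions with a few 2-PCAs, a triazolecarbaldehyde, an oxazoline and 2-ethynylbenzaldehyde, remembering that the final two can label lysines. Begin at 50 µM protein in pH 7.5 phosphate, with 100 equivalents of reagent, or 10–25 for ethynylbenzaldehyde. Hold at 37 °C for 23 hours.

Send samples for intact mass analysis on either side of a 24-hour dialysis at 4 °C. Flag 2-PCA products that are 18 Da heavier than the dehydrated form. Your single-label yield is the one-label signal over the combined signals of unlabeled and all labeled forms. Tally multiple labels separately. Wherever they remain, switch reagent or have the one-label material digested and mapped by tandem mass spectrometry.

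Keep promising conjugates dialyzing for a week, both refrigerated and at assay temperature, so that reattachment cannot disguise decay. The fraction lost equals 1 − (labeled fraction now / labeled fraction at the start). It can exceed half within days, and moving the pH between 6 and 8 does little. To anticipate lysate, include a challenge with 1,000 equivalents of dipeptide.

Finally, rank candidates by single N-terminal label left on assay day, and repeat the checks with your actual dye. Be prepared to use three different reagents.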